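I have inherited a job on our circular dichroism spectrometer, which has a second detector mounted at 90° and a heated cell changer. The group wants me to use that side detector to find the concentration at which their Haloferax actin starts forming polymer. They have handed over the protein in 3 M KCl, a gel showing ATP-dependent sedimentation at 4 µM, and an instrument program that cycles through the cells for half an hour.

I am still measuring right-angle scatter, so this actin could assemble and remain invisible without a crowder. I'll first compare samples with and without 17.6% PEG 8000, keeping ADP controls and watching for salt crystals. That dose is known from just one protein and may need adjusting.

If PEG is needed, I'll give the dilution series three hours with it and MgATP at 37 °C, then read endpoints. After subtracting PEG blanks, I'll fit where the flat baseline turns upward, and check that apparent threshold against sedimentation without PEG.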